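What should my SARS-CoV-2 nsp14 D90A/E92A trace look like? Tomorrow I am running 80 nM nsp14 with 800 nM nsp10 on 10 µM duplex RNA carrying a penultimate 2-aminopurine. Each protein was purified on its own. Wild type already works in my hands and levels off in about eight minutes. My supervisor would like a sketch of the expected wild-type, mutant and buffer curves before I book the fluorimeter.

Sketch a quick plateau for wild type and a flat buffer line, but leave the mutant open. It may follow the blank, or it may lag and then climb slowly. Findings differ between labs for unknown reasons, and FRET or gels can show nothing even with ample enzyme. Losing both carboxylates therefore justifies no particular curve or percentage.

Book an hour or so for a pilot. Your reporter is freed by the second excision, so an eight-minute read could end during the lag. Use RNA without protein as zero.

Include nsp10 alone, mutant alone, wild type alone, and both mixtures, all at your planned concentrations. If the mutant mixture rises, consult those samples before blaming RNase. A similar rise with a single component points to contamination. A rise that needs both proteins supports intrinsic catalysis, although traces of wild type would behave that way too.

Compare lags and subsequent slopes per unit enzyme, and test the same batch by gel or FRET. Then state whether you detected activity, under what conditions, and with what detection limit.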